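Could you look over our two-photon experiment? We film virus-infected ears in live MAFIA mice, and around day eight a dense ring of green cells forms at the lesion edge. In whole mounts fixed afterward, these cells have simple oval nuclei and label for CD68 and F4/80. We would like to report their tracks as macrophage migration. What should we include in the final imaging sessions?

Establish who forms the ring. Ly6G+ cells, probably unrelated to monocytes by descent, can arrive this late and match your cells in GFP, F4/80, CD68 and nuclear shape.

After filming, stain the same region for Ly6C and Ly6G (clone 1A8), and count the green cells in each subset. Ideally, repeat in separate CX3CR1-GFP mice, where a Ly6G+ ring lacking GFP would argue against monocyte origin. This phenotype is well described in only one infection model, so yours may differ. Call the tracks "Csf1r-reporter-positive cells" until you know.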